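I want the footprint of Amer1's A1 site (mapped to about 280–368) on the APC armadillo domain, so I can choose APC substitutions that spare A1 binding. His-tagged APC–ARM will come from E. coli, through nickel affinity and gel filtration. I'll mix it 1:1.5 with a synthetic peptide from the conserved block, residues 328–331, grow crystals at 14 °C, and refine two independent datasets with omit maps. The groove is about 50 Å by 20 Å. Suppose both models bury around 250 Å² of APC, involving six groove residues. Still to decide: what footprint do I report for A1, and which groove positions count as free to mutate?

Let's put the sizes side by side. The mapped site spans 89 residues, but 328–331 is only four. Fully extended, those reach roughly 13 Å along a 50 Å groove. Our 250 Å² is about a quarter of the groove's nominal 1,000 Å², which is about what a tetrapeptide can cover. So the footprint may stop simply because we ran out of peptide.

Would the missing residues matter? Armadillo grooves typically bind extended stretches of ten or more residues, and just three more on each side would add roughly 20 Å. Additional contacts are therefore likely. Two datasets and clean omit maps can confirm the four residues' placement, but cannot reveal residues we never supplied. Such a short peptide might also bind in a non-native register.

We should report the six residues as contacts of peptide 328–331, at best a partial A1 footprint, and provisionally avoid mutating them. No other groove position yet counts as free. We should compare binding of 280–368 with nested peptides, starting around 15–20 residues spanning the block, and crystallise the shortest that retains full affinity. Then we choose substitutions outside that footprint and confirm that each mutant still binds 280–368 normally.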